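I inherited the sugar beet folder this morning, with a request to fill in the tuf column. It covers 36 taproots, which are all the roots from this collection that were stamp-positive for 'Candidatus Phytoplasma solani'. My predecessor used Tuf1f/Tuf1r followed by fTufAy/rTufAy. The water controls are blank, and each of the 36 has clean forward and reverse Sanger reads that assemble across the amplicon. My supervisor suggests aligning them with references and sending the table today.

Before I agree, I should think about whether anything could be missing. These primers sometimes fail on almost half of infected beet taproots, leaving a table that describes only the roots that happened to amplify. When that occurs, the remedy is to put the original extracts of weak and negative samples through fusAF1/tufBR1 and then fusAF2/tufBR1.

Here, though, I have 36 infected roots and 36 good sequences. Nothing dropped out, so another primer system would have nothing to recover.

Could I be overlooking tuf-d? That happens when calls rest on HpaII patterns alone, which is why digest-based typing also needs TaiI. My calls will rest on the bases themselves, which reveal tuf-d and also separate tuf-b1 from tuf-b2. I have no reason to order an enzyme.

I will do as my supervisor suggests. I will trim the references to the fTufAy/rTufAy region, align the assemblies with tuf-a, tuf-b1, tuf-b2 and tuf-d, and inspect the chromatograms at the distinguishing positions. The table can go out today, stating that the standard primers amplified all 36.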